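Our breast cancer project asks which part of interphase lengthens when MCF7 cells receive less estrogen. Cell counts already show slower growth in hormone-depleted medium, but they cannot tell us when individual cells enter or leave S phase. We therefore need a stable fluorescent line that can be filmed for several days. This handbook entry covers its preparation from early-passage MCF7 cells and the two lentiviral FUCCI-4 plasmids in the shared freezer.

Build the line in complete medium, using three of the four reporters.

1. Remove H1-Maroon1 from the mTurquoise2-SLBP plasmid. Verify the map, digest with EcoRI, gel-purify and religate the backbone, and sequence the junction. Keeping the fusion and sorting on it could slow the cells before estrogen is ever reduced. The evidence for harm is thin and concerns stable lentiviral expression in U2OS, so MCF7 may be unaffected. However, Cdt1, SLBP and Geminin resolve interphase in MCF7 without it.
2. Insert SV40-driven resistance cassettes at the MluI sites, using neomycin for SLBP and hygromycin for Geminin/Cdt1. These are needed because no remaining color stays on throughout the cycle.
3. Package each vector separately, transduce with both and select for four to seven days. Begin near 200 µg/mL G418 and 150 µg/mL hygromycin, but follow your kill curves because sensitivity varies.
4. Sort unsynchronized cells at least 48 hours after passage. Display Geminin against SLBP, colored by Cdt1, and collect the cycling path. It runs from G1, with low Geminin, moderate SLBP and modest Cdt1, through intermediate Geminin in S to peak Geminin in G2.
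5. Reject Geminin-low cells with the strongest Cdt1 and SLBP. They are often already quiescent or senescent and could be mistaken for hormone responders. Find the cutoff by staining a sister culture and looking for low Ki67, high p21 and large nuclei.
6. Bank vials early, and change to freshly thawed, re-sorted cells within a month to guard against drift.
7. Merge all three channels for segmentation, since each fades at some stage. Subtract perinuclear ring background, and review divisions because nuclei can be missed during cytokinesis.
8. Compare growth with parental MCF7, verify gates by DNA content and film a full-length pilot. These checks establish a trustworthy baseline before hormone withdrawal.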